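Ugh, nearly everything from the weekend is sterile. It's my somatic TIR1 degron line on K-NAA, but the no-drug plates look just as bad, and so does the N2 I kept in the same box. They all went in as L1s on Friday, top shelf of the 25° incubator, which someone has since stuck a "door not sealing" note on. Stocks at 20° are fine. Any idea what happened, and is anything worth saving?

The box almost certainly overheated. Sterile N2 and no-drug plates clear both the degron and the K-NAA, and 25°C leaves little margin: N2 fertility falls steeply above 26°C and is nearly gone by 27 to 28°C. A leaky door can keep the heater running and make the top shelf hot, even while the display looks normal.

The door could also have let the incubator run cool, leaving the worms too young to lay, so look at a few N2 under the microscope. L4s or very young adults just need another day. Full-grown adults with no embryos, or laying only unfertilized oocytes, fit heat damage. Check for dried agar or exhausted lawns too, since either would add to the stress.

I'd write off the experiment, because even the fertile animals had an unknown temperature history. Here's what I'd do today:

1. Restart from your 20°C stocks, bleaching gravid adults tonight for L1s tomorrow. The same batch of K-NAA plates is fine if the spares were stored elsewhere.
2. Run at 20°C unless you need 25°C, allowing roughly 55 to 60 hours from fed L1s to egg laying. Otherwise, borrow a verified incubator and include N2 again.
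3. Rescue only what is irreplaceable, such as a cross. Move 20 to 30 of the youngest or healthiest animals to fresh plates at 20°C and give them three or four days. Heat hits sperm particularly hard, so adding unstressed males can rescue hermaphrodites that still make oocytes, though you'll need to reisolate the genotype. Let any survivors recover for at least three generations before using them in experiments.
4. Leave a logger or min/max thermometer on that top shelf overnight, with the probe in water, and check any weekend log. A normal reading now won't exclude an earlier spike, so repeat it once the seal is fixed.

Let anyone else with plates in there know, as their weekend results may be affected too.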